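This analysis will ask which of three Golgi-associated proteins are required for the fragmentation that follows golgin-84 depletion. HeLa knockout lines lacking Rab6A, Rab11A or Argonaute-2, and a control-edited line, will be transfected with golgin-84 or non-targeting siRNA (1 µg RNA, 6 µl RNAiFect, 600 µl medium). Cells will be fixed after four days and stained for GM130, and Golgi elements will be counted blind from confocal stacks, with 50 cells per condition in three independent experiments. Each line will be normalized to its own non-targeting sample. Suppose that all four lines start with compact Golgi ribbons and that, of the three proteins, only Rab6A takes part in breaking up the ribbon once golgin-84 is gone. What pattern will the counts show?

The obvious reading is that a line which keeps its ribbon after golgin-84 siRNA lacks a protein needed for fragmentation. On that basis, Golgi element counts should rise several-fold in the control, Rab11A and Argonaute-2 lines, and stay near the non-targeting value only in the Rab6A line.

That reading requires golgin-84 to be depleted in every line, because leftover protein would also preserve the ribbon. The Rab lines give little cause for concern. They are knockouts, so no earlier siRNA competes for the silencing machinery, and neither Rab is expected to be essential for lipid-mediated RNA delivery.

The Argonaute-2 line is different. Argonaute-2 is the enzyme that cleaves an mRNA targeted by an siRNA. The remaining Argonautes may provide some repression, but they are unlikely to replace that activity. Much of the golgin-84 will therefore remain, and the ribbon will stay largely intact because the trigger for fragmentation was never properly applied. Normalizing to the line's own non-targeting sample cannot correct this, and the effect will recur in all three experiments.

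We will therefore blot for golgin-84 in every line at day four and interpret a compact ribbon only where depletion matches the control. To test Argonaute-2 itself, we will remove golgin-84 without RNA interference, using an inducible degron or acute CRISPR disruption, with the control line treated in parallel. If Argonaute-2 has no role in breaking up the ribbon, its knockout will then fragment normally.

With the siRNA design as written, the counts will show clear fragmentation in the control and Rab11A lines, and little or much reduced fragmentation in both the Rab6A and Argonaute-2 lines. Only the Rab6A result will reflect a requirement for fragmentation, while the Argonaute-2 result will reflect failed knockdown.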